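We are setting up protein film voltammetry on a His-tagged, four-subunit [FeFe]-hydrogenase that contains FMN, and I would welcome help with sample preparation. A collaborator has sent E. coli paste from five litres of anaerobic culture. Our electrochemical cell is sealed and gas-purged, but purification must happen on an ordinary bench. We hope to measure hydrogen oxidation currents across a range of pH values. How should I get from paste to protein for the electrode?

Break the cells by sonication. Detergent extraction in a closed tube sounds safer, yet it can give purified protein that is almost inactive, and on an electrode you could easily misread that as poor adsorption. Nitrogen-saturated buffers and argon flushing at each stage can provide adequate protection from air.

Take up the paste in 50 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl and 25 mM imidazole, with lysozyme, DNase I, 1 mM DTT and 2 mM FMN. Keep those last two, because this guidance derives from just one enzyme and the additives may explain the advantage.

Run the submerged probe at 20% amplitude under argon, cycling 5 seconds on and 5 off for about 40 minutes overall. Stay below 10 °C. Clarify cold in sealed tubes and purify promptly on nickel, omitting FMN from the column buffer.

Before making films, confirm hydrogen-dependent benzyl viologen reduction in solution, so that you can distinguish enzyme trouble from electrode trouble. Use that assay to compare preparations with and without fresh dithionite too, after checking your resin, since some hydrogenases reportedly keep better with it.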